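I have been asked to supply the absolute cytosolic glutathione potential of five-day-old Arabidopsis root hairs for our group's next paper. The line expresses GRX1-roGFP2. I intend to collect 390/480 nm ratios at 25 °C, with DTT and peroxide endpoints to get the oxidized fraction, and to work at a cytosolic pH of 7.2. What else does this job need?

Most people would plug in −280 mV, but that describes free roGFP2. The purified fusion titrates about 10 mV lower, so my answer could end up that much too oxidizing. I can't yet say whether the shift is an assay bias or applies in root hairs.

I'll give both proteins 2–3 hours in degassed DTT redox buffers at pH 7.0 and fit their midpoints. At pH 7.2, my potential is then the midpoint plus 12.85 ln(oxidized/reduced sensor), minus 11.8 mV. I'll use our fusion's value and put it in the methods with the pH.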